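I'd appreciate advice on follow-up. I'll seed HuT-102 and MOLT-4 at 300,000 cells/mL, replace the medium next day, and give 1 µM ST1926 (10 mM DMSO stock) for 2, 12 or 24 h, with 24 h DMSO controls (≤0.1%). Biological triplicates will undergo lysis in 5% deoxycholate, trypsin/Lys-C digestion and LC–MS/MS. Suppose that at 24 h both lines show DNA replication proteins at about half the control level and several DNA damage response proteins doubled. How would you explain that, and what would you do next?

I first ask what separates treated cells from controls besides ST1926. DMSO can affect growth, but this dilution gives only 0.01%, and the controls contain at most 0.1%. Matched concentrations would cancel, and even that mismatch is very unlikely to produce coordinated twofold changes in both lines. Culture age also cancels at 24 h, and controls reaching roughly a million cells per mL after a medium change should still be cycling. Crowding would, if anything, lower their replication proteins and shrink the difference. The earlier samples lack time-matched controls, so I'd read small changes there cautiously.

Cell death doesn't cancel, since treated cultures may contain apoptotic cells that degrade or leak proteins. General protein loss would poorly explain falling replication proteins alongside rising damage response proteins, though apoptosis could contribute to the decline.

I'd therefore read this as a real drug response. ST1926 inhibits DNA polymerase alpha, so the likeliest sequence is replication stress, damage signalling, and then arrest and apoptosis with loss of replication proteins. Abundance at 24 h cannot itself establish that order or identify direct targets. Next I'd sample at 2, 6, 12 and 24 h, each against 0.01% DMSO, measuring EdU incorporation with DNA content, phospho-CHK1, γH2AX, p53 and annexin V, and confirming POLA1 and a few leading hits by immunoblot. I'd expect DNA synthesis to fall and damage signalling to rise before protein loss or death. If those changes persist with a pan-caspase inhibitor, I'd be confident that they are not merely consequences of apoptosis.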